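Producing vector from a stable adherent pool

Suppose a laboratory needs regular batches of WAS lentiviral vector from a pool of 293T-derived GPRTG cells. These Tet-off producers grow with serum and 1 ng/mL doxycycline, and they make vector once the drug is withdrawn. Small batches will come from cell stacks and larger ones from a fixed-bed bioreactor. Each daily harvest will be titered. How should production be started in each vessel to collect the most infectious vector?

It seems sensible to wash the cells so that leftover doxycycline cannot delay production. For this pool in one- and ten-layer stacks, however, medium changes alone induce production, and rinsing makes cumulative infectious yield lower and more variable. Leave the rinse out and proceed as follows.

1. Seed 2 × 10⁴ cells/cm².
2. Grow for 96 hours with serum and 1 ng/mL doxycycline.
3. Drain the stack and refill it directly with doxycycline-free medium.
4. Replace the medium daily. Discard the 24-hour collection and harvest from 48 hours onward.
5. Multiply each harvest's titer by its volume and add the products to obtain cumulative yield.

In a fixed bed, exchanging the vessel volume is itself a wash. For a long run, induce by perfusing doxycycline-free medium at about 0.16 mL/cm² per day, which dilutes the drug gradually. In an iCELLis Nano, this can sustain output for longer and give roughly a quarter more vector over seven daily harvests, although it can cost about a third of the yield over the first three. The evidence for both figures is limited.

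Why washing costs yield is unsettled. It may detach cells, or sudden drug removal may provoke an early burst that exhausts them. Gentler rinsing would not help in the second case, whereas omitting the wash works in both.

The advantage is not established for other lines, clones, transgenes, higher doxycycline levels or serum-free medium. For those, induce three rinsed and three unrinsed cultures in the intended vessel type, measure titer and detached cells daily, and keep the rinse only if it leads in cumulative yield at the last planned harvest.

For the pool described here, drain and refill stacks without rinsing. In a fixed bed, exchange the volume for about three harvests, and use perfusion alone for a week of them.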